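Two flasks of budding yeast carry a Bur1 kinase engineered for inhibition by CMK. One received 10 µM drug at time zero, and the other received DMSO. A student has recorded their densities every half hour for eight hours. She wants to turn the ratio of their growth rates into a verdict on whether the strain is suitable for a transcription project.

Log growth accumulates over time. If cells stop for time t and then resume at their normal rate, a run of length T gives:

average treated rate / control rate = 1 − t/T.

Recovery in liquid can begin within one cell cycle, so long runs push this ratio toward one. We must therefore lengthen t or shorten T.

To lengthen t to days, spot dilute cells on 10 µM CMK agar, with parent and DMSO controls. In flasks, try redosing every 20–30 minutes. To shorten T, measure substrate phosphorylation at 15 minutes. Findings differ among laboratories, so check recovery by blotting through 90 minutes.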